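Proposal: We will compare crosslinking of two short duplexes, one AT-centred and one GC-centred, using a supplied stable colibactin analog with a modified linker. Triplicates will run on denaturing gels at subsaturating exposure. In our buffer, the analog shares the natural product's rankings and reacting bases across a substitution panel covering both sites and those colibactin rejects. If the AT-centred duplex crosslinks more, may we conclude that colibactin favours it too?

Review: A modified molecule is speaking for its parent here, which can mislead when the altered part both secures one site and excludes others. Losing such a part can turn the ranking over. That is probably why an analog with a neutral linker in place of colibactin's charged centre crosslinks GC-centred sites well and the native site barely.

For that to mislead you, however, the two agents would have to order your sites differently. They agree in your buffer, on rejected sites as well as accepted ones, and they react at the same bases. That is the standard for accepting a surrogate. Run the triplicates as proposed, divide crosslinked intensity by crosslinked plus uncrosslinked intensity, and draw the conclusion you suggest.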